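Dear student,

A quick look at routinely fixed sea urchin embryos suggests that the signalling protein Ephrin stays on cell bodies. In fact, most lies on fine projections that fixation destroys. The right tissue still stains, so the mistake is convincing.

Similarly, fixed nuclei plunged into acid for DNA imaging shrink, for unknown reasons, and distances within them read short. The mechanisms may differ, but each preparation introduces an error that repetition faithfully reproduces. Now consider your plan.

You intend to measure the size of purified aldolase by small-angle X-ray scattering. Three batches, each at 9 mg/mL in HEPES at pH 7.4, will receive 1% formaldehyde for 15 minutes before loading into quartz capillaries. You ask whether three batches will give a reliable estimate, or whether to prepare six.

Every replicate passes through one treatment, and anything that rearranges material while securing it will bias them all alike. Your batches could agree as nicely as those embryos or nuclei and still be wrong. Here the known risk is enlargement, so you could report an oversized enzyme with small error bars.

Although routine for cells, 1% formaldehyde can aggregate purified proteins within 10 minutes. Use fresh BS³, which at 1-10 mM barely alters scattering for up to an hour. Start with 1 mM for 30 minutes and quench with 20-50 mM Tris. Your fallback is 0.1% formaldehyde for 10-20 minutes. Before choosing replicate numbers, run a time course beside untreated aldolase and reject conditions that raise low-angle intensity.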